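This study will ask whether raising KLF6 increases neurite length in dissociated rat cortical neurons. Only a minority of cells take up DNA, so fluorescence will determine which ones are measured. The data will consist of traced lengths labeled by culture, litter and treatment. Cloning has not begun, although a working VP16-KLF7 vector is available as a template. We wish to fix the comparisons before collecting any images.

The primary comparison will be untagged wildtype KLF6 against EBFP in the same CMV backbone. Each will be co-transfected with a separate EGFP plasmid at four parts to one part reporter, with total DNA held constant. KLF6-2A-mCherry is excluded from this comparison because it can forfeit most of the growth response, despite the success of that design with VP16-KLF7.

Cultures will come from at least three litters at about postnatal day 7. After two to three days, we will trace βIII-tubulin in at least 200 EGFP-positive neurons per condition. Tests will use culture means, paired by litter. Immunostaining must confirm elevated KLF6 in green cells, and poor co-expression will prompt adjustment of the ratio.

Because the linkage penalty has limited support and an uncertain size, any linked construct will form a secondary arm. Its retained activity will be calculated from mean lengths as (linked − control)/(untagged − control), and adoption will require a value close to one. Fluorescence and band size will not count as validation. No negative conclusion will rest on a tagged construct alone.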